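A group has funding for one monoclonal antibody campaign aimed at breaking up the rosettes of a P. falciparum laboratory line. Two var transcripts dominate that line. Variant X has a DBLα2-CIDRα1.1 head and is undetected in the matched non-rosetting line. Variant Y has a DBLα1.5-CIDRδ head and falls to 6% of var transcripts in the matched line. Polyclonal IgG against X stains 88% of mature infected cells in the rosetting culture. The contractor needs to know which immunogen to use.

Test X and Y for function in parallel before committing the campaign to either.

**Question 1. Why do the existing data not justify choosing X?**

Exclusivity and staining point to the adhesin only if each cell displays one PfEMP1. If cells display two, selecting for rosettes enriches both, and the campaign could yield excellent antibodies to a passenger. Y's low transcription in the matched line does not eliminate it. Its head structure actually favors rosetting, whereas X's suggests EPCR binding, although such annotations only rank candidates.

**Question 2. Which experiments should decide the immunogen?**

Make NTS-DBLα from both variants, plus each adjacent CIDR as a comparator and second immunogen. Postpone downstream domains. Incubate uninfected erythrocytes with each protein at 100 µg/ml for an hour on ice, and read binding by flow cytometry with known rosetting and non-rosetting NTS-DBLα controls.

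Raise polyclonal IgG against the proteins. Compare rosette disruption by the NTS-DBLα antibodies at 0.1–100 µg/ml for an hour at 37°C, including IgG against an irrelevant variant.

Stain both lines with every antibody. Fractions p and q must overlap by at least p + q − 1. Evidence for co-display is thin and may reflect culture adaptation, so use the CIDR antibodies, cross-adsorption and two-color staining to distinguish it from cross-reactivity.

**Question 3. Which outcome permits the order?**

Send the contractor the domain that binds erythrocytes and whose antibodies both stain infected cells and disrupt rosettes. Failed disruption alone is inconclusive, because antibodies to a real binding domain sometimes do not block. Failure of both binding and disruption indicates a passenger. If neither candidate binds, check folding and extend to other domains. If rosettes survive trypsin at 5 µg/ml for five minutes, consider another adhesin family before spending the budget.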